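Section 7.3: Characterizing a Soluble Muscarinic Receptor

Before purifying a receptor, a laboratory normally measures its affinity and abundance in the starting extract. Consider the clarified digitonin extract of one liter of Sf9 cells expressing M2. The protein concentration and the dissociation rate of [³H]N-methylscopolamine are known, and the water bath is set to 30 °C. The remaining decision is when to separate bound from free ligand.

The appropriate time is about 15 hours. This system approaches equilibrium from above: binding is greatest at roughly 20 minutes, falls substantially, and is constant between 9 and 21 hours. The fall is attributed to sites slowly adopting lower affinity, although the mechanism is unproven. Because dissociation can remain single-exponential throughout, a 3-hour assay justified by five half-lives looks sound while overstating binding.

To confirm the timing, record specific binding at one-fifth of, equal to, and five times the expected Kd of 10 nM. Take several readings within the first hour and others at 3, 6, 9, 15, and 21 hours. Never stop at the first flat stretch, which may be merely the top of the peak.

Judge the decline by its destination. Ongoing inactivation keeps removing sites, whereas redistribution ends at a stable, nonzero value. Select a time at which all three traces are level, and compare them with an independent saturation curve. Since a fragile subpopulation could also leave a plateau, resolve any doubt by adding saturating radioligand late and looking for recovery.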